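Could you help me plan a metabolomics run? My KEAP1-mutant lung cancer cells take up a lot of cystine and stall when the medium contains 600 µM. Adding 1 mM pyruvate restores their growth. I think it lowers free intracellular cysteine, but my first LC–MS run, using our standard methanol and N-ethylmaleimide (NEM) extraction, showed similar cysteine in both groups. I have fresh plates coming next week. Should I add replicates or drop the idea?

NEM extraction measures cysteine that was reversibly bound together with cysteine that was free. Capping reverses the pyruvate adduct, 2MTDC, even at 0.5 mM NEM, so your flat result leaves the idea open and more replicates will not help. Switch to NEM-free extracts and read 1DC and 3GC, the stable thioethers that cysteine makes with triose phosphates inside cells.

1. Plate sister wells for uncapped extracts, capped extracts and cell sizing.
2. Prepare two standards from 2.5 mM labelled cysteine, one with 1 mM dihydroxyacetone phosphate and one with 1 mM glyceraldehyde-3-phosphate. After an hour at 37°C, stop each with ten volumes of NEM mix (0.5 mM NEM, 2 mM ammonium formate, 80% methanol, pH 7).
3. With plates on ice, rinse twice in ice-cold saline. Harvest each six-well-plate well in 500 µL of plain 80% methanol, using NEM mix for the capped set.
4. Pellet debris at 17,000 × g for five minutes at 4°C. Dry 350 µL under vacuum, take it up in 40 µL of 80% methanol per µL of cell volume, vortex and spin again.
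5. Keep an unspiked portion for 2MTDC, away from the standards' NEM. Add equal standard to the remainder.
6. Separate on alkaline ZIC-pHILIC, where 1DC slightly precedes 3GC (both [M+H]⁺ 194.0482). Use the standards' retention and fragments to rule out carboxyethylcysteine. Also record 2MTDC ([M−H]⁻ 190.0180) and Cys–NEM ([M+H]⁺ 247.0747).
7. Express each conjugate-to-standard area ratio as a fold change from cystine alone.

Your hypothesis predicts less of both conjugates, more 2MTDC and sustained Cys–NEM. Measure triose phosphates and spent medium too, since pyruvate might alter precursor supply or export.

These surrogates have had little validation, so test that they climb with 50–800 µM cystine and decline under 0.5 µM erastin. They are relative only and can lag behind fast changes.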